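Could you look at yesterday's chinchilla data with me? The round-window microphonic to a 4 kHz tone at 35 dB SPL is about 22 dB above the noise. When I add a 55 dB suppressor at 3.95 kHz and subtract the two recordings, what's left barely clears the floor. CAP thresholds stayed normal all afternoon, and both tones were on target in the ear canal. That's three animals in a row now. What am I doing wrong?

Probably nothing. The round-window microphonic is dominated by basal hair cells. Your suppressor acts mainly near the 4 kHz place, where phase changes so rapidly that neighboring currents largely cancel. Expect a residual roughly 18 dB below the total, just 4 dB above your floor before subtraction adds 3 dB of noise.

For the next animal, I'd do this:

1. Run a positive control with the suppressor near 8.4 kHz. It acts where the probe's currents add nearly in phase, so the residual should grow roughly 10 dB. If none appears, try 75 to 80 dB SPL briefly, then check the subtraction and timing.
2. The residual reflects the suppressor's place, so to test the 4 kHz region, use a 4 kHz suppressor and a probe near 2 kHz. Check neighboring probe frequencies for a steep phase slope, which suggests neural contamination.
3. If you need the probe's own peak, keep 3.95 kHz and average 16 times longer to gain 12 dB. Interleave probe, suppressor and both together to limit drift, and subtract complex spectra so phase changes count.
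4. Analyze whole cycles of both tones, using a 100 or 200 ms window that excludes the ramps. The suppressor-alone recording will reveal any leakage at the probe frequency.
5. If necessary, try a 45 dB probe with a 65 dB suppressor, accepting somewhat poorer place specificity. Aim for a residual 10 dB above the floor.

Repeat your final settings after death, when a real residual should collapse. If it remains too small to use, stimulus-frequency emission suppression or CAP masking curves can assess the 4 kHz region with the same setup.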